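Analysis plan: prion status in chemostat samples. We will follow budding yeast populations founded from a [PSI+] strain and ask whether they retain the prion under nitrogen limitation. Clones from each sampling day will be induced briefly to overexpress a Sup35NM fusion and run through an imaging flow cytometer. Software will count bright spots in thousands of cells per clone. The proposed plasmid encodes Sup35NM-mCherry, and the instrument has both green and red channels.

We will substitute Sup35NM-GFP. Although functional, the mCherry fusion usually looks diffuse in [PSI+] cells, so retained prions would be recorded as lost. That failure is known from microscopy, and we will not assume that a cytometer escapes it.

Every run will include identically induced [PSI+], [psi-][pin-] and [psi-][PIN+] controls in the founder's background. The last shows what the reporter itself creates, since new aggregates can be dots as well as rings. We will compare fractions of cells with spots. Any alternative reporter must match GFP in the positive and stay diffuse in the [psi-][pin-] control.

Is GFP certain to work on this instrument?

No. It reveals foci under a microscope, but the controls must show that our optics and software resolve them. If the positive lacks spots, we will check its images, induction and prion status before scoring anything.

Calls will be confirmed in uninduced cells, using loss of suppression after three passages on 4 mM guanidine hydrochloride where a suitable nonsense marker exists. We will report loss only from runs whose positive control passes, and retest mCherry-only negatives with GFP.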